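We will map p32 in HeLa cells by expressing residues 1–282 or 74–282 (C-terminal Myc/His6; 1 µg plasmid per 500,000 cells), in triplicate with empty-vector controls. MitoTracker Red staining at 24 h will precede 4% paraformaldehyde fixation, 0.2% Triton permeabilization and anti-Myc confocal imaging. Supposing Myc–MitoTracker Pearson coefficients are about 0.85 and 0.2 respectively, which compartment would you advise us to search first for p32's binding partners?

Residues 1–73 of p32 contain a cleavable presequence that directs import into the mitochondrial matrix, and a C-terminal tag leaves that signal free. Coefficients of 0.85 with the presequence and 0.2 without it fit this mechanism well.

Could the tag or overexpression have created the mitochondrial pattern? Both constructs share the tag and plasmid dose, yet only the one carrying p32's own targeting signal follows MitoTracker. Overloading import would also leave protein in the cytosol, lowering the correlation, so neither plausibly explains the result.

Search the mitochondria first, starting with the matrix, by pulling down the product of the 1–282 construct from a mitochondrial fraction alongside the empty-vector control.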